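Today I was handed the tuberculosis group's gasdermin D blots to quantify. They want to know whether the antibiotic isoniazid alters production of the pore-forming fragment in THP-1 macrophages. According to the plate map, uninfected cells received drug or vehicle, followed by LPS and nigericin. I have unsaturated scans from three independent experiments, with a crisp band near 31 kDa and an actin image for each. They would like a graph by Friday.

Do I have reason to doubt this band's identity? I would if the cells contained mycobacteria, since infected THP-1 cells can show two fragments here that size and antibody agreement cannot assign. I would then need an LPS plus nigericin lane to pick the right one. But these cells were never infected, and their stimulus is the very one that defines the canonical band. I'll use normal densitometry: subtract background, divide by actin, and express drug relative to vehicle within each experiment. I'll label the graph "Relative GSDMD cleavage."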